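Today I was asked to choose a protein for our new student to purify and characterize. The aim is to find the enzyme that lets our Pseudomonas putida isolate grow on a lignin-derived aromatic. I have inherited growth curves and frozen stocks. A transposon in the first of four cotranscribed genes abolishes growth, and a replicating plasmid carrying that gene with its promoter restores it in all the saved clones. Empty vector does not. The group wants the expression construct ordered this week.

Choosing gene one assumes that it was the only thing the rescued cells regained. Nothing in these curves establishes that, and a wrong choice could cost the student months.

The insertion may silence genes two to four. If the plasmid crossed into the chromosome just beyond the transposon, its promoter would drive them again, with the resistance marker still present. A double crossover could repair the locus outright. Empty vector has no matching sequence, so it tests neither event. Nor does agreement among clones help, since all could be affected. This mechanism is inferred from sparse evidence, and I have no frequency for it in our organism. I need to examine the stocks before ordering.

First, I will regrow wild type, mutant, vector control and rescued clones with the aromatic plus a carbon source they can all use, checking that the wild type expresses the operon there. From the same cultures I will assay aromatic use and run RT-qPCR for genes two to four. The order depends mainly on this result.

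Second, I will look for repair using primers outside the cloned fragment, and for integration using vector-to-chromosome junction PCR. A successful miniprep would settle nothing, because free and integrated copies can coexist.

Third, I will combine the answers. Recovery with the later genes still silent means gene one suffices, and I will order it. If their expression returns, all four proteins remain candidates, including the first.

Fourth, in that event, I will supply only genes two to four to the mutant, or complement an unmarked in-frame deletion from a distant site with minimal shared sequence. Either strain will need its expression verified.

Finally, I will search our collection for an equally polar insertion that preserves gene one's function. Normal growth of that strain would make downstream loss alone an unlikely explanation.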